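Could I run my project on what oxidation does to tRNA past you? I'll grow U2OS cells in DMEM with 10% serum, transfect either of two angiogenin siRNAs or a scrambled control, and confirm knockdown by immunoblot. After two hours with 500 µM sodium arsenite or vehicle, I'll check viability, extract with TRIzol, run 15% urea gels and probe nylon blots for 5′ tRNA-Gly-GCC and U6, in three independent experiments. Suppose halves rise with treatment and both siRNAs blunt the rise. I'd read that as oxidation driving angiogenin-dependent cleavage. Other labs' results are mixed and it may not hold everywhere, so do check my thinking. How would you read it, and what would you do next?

Starting with the RNA, the halves could in principle come from dying cells or from breakage during extraction. Your viability check, rapid denaturation in TRIzol and matched vehicle samples make both unlikely. A urea gel separates halves that may have remained paired as a nicked tRNA in the cell, but either form counts as cleavage. The probe also ignores the 3′ half and other tRNAs, which limits the claim to Gly-GCC without undermining it. Because you are blotting, the cyclic phosphate ends that hinder sequencing libraries are no obstacle.

The angiogenin link also looks sound. Two siRNAs with confirmed knockdown make an off-target effect unlikely, and residual cleavage could reflect remaining enzyme or another nuclease.

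The less secure step is from arsenite to oxidation. Once inside the cell, arsenite can raise reactive oxygen species, but it also binds directly to closely spaced protein thiols. Angiogenin is restrained by RNH1, a very cysteine-rich inhibitor, which could plausibly be disabled by either route. Arsenite also arrests translation, which may leave more tRNA exposed to cutting. Each route could give exactly your result, including the siRNA effect, and nothing in the design separates them. Rescue with N-acetylcysteine would not settle it, because added thiols can bind arsenite and support its export as glutathione complexes.

I would read the result, with good confidence, as arsenite inducing cleavage that depends at least partly on angiogenin. Attributing it to oxidation is plausible but risks naming the wrong trigger, so I would make two additions. Test whether a non-thiol intervention, such as catalase overexpression, reduces the arsenite-induced halves while demonstrably lowering oxidation. Then repeat the knockdown comparison with a sublethal dose of hydrogen peroxide. If removing oxidant suppresses cleavage and supplying it reproduces the angiogenin dependence, your original reading would be well supported.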